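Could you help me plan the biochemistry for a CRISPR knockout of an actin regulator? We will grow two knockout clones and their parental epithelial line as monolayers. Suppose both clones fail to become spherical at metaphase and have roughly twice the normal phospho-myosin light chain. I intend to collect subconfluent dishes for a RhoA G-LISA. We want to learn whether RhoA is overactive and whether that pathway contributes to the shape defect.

Add synchronized dishes, especially ones arrested in G2. Your proposed harvest misses a RhoA increase in cultured Rac1-null mouse kidney collecting duct cells, which also round poorly and have high phospho-myosin. They resemble controls for RhoA activity when cycling freely or held at G1/S, but surpass them under RO-3306. That result belongs to those cells, so use the following as a starting design to test yours.

1. Divide each of your three lines among three treatments. Keep one untreated. For G2, apply 2 µM RO-3306 for 20 hours. For G1/S, apply 2 mM thymidine for 18 hours, wash it out for 9, and reapply it for 18.

2. Have cold lysis buffer ready before the G2 dishes leave the incubator, and harvest them at once. A recovery period can let one genotype enter mitosis ahead of another, which spoils the comparison.

3. Establish that the arrest works in your lines. Companion wells should show the same G2 enrichment by DNA content and cyclin B1, without higher phospho-histone H3 in either clone. Correct any mismatch before interpreting RhoA.

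4. Equalize protein and run the G-LISA on independent repeats. Judge each clone against parental cells given the same treatment.

5. Test function by scoring mitotic rounding in monolayers given vehicle, 5 µM blebbistatin or 1 µM Y-27632, and after GEF-H1 or control knockdown. Both inhibitors and GEF-H1 knockdown each restore rounding in the Rac1-null duct cells, making them the first things to try in your clones.

6. If RhoA is high only under RO-3306, state that condition when you report it. Extending the claim to unperturbed G2 takes a drug-free method, because the block might itself cause the difference.

Order the RO-3306 and thymidine with the kit, and include all nine combinations in your first run.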